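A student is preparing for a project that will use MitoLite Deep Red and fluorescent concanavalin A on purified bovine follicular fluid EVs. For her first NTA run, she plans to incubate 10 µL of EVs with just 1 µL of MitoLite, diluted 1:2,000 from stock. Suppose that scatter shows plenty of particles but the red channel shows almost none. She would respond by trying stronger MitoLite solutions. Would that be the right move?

Question 1. When does the way these two dyes are added account for an empty red channel?

Answer. It does so when MitoLite and concanavalin A are put on purified EVs together. NTA then detects little or no MitoLite, even at a dose that works alone. The remedy in that case is to incubate with MitoLite before introducing the lectin.

Question 2. Could that be the explanation for her supposed reading?

Answer. It could not, because her tube holds no concanavalin A. However the interference comes about, a reagent that is still in its vial cannot produce it, and she has no order of addition to change. Her dose is the obvious suspect, since 1:2,000 is fifty times more dilute than the 1:40 working solution that suits these EVs on a ZetaView.

Question 3. What should she do next?

Answer. She should titrate upward, just as she proposes. Keeping the EVs near 1 × 10¹⁰ particles/mL, she can test a range that includes 1:40, with a dye-only blank at each strength. She should adopt the dilution that gives a clear red population above its blank.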